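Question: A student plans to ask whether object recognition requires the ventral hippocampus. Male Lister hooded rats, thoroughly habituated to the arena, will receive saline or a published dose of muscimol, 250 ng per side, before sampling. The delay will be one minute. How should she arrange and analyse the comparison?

Model answer: Fear of the arena might suppress exploration, but habituation has addressed that. The plan also resembles those in which a literature dose unsettles the subject, so that poor performance passes for poor memory.

Ventral picrotoxin is such a case. At a "subconvulsive" 150 ng, or even 100 ng, it can cause seizure signs and scant sampling without added stress, although results are mixed and its users should check their own rats. Those signs, however, depend on blocking inhibition. Muscimol activates GABA-A receptors and quiets the tissue, so the necessary disinhibition is missing.

She can proceed conventionally, and the question is worth asking, since dorsal inactivation can impair recognition at this delay. She should give each rat both treatments on separate days in counterbalanced order, change object sets between sessions, and make a paired comparison of the discrimination index, (novel − familiar)/(novel + familiar).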